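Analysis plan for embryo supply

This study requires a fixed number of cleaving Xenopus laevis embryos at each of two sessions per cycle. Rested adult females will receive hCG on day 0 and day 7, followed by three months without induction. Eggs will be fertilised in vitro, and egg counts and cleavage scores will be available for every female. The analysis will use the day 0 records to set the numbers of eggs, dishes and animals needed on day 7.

The conventional forecast would reduce the expected clutch size and carry the cleavage proportion forward unchanged. This underestimates eggs and probably overestimates their fertilisability. Because oocytes of all stages coexist in the ovary, rested females can lay a comparable clutch a week later, and any deficit is more likely to appear at fertilisation.

For each female, we will record the day 0 egg count, N, and the proportion cleaving, p, among approximately 200 eggs. Her day 7 forecast will be N eggs with a cleavage proportion of 0.65 × p. A target of E embryos will therefore require insemination of E / (0.65 × p) eggs. Equal embryo numbers at the two sessions will take about 1.5 times the eggs and dishes on day 7. Where all eggs are already committed, we will increase the number of females and hold dishes per female constant.

Each session will draw on several females, whose clutches will be fertilised and scored separately, because variation is large and complete failures occur. Cleavage will be assessed early, and further eggs will be inseminated if the target is at risk.

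The multiplier is a cautious assumption, with weaker support than the expectation of equal yield. It derives from eggs laid into saline, and its use with high initial fertilisation rates is an extrapolation. Once several cycles are complete, we will replace it with the ratio of mean day 7 to mean day 0 cleavage. Rested females will be included on day 7, with their eggs receiving the same sperm. A decline confined to re-induced animals will point to re-induction, whereas poor cleavage in both groups will point to conditions on the day.

Ethical approval will be obtained beforehand, taking account of the greater temporary stress response to a second ovulation. Forecasts will be restricted to young, well-fed adults given 500 units per induction, and will not be extended to other species, uninterrupted weekly induction or lifetime use.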